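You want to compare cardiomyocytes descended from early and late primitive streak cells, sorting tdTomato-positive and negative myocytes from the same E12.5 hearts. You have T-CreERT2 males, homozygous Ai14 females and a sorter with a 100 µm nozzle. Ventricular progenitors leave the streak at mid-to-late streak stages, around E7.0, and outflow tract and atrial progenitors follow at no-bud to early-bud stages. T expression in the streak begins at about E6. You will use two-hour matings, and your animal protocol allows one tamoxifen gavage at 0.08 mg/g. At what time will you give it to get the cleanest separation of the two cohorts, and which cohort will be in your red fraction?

Both cohorts express T as they pass through the streak, so the driver cannot distinguish them except by timing. Ai14 recombination is permanent, and any cell containing CreERT2 while the drug is active can end up red.

My first thought is to dose around E6 and catch the ventricular progenitors. But the cohorts leave only about six to twelve hours apart, whereas tamoxifen and its active metabolites should persist for a day or more at this dose. The later cells would enter the streak with drug still present, and both groups would be labelled. Red versus negative would then largely reflect recombination efficiency.

The onset of exposure is a much sharper boundary than its decay. If the drug arrives after the ventricular progenitors have left and shut down T, it should mainly label those that follow. Absorption and conversion take a few hours, which argues for dosing near E7.0. However, CreERT2 protein lingers in departed cells, and ventricular myocytes are numerous enough that modest labelling would contaminate the red fraction. I would accept a lower yield and go slightly later.

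Two-hour matings limit variation in conception time, although littermates will still differ in stage. That should blur the boundary without reversing it. The nozzle does not worry me, because E12.5 myocytes are small. Sorting within hearts also matches tamoxifen exposure and genotype. It does not match chamber identity, so expression differences cannot automatically be attributed to streak timing, and the negative fraction will include late cells that escaped recombination.

I would gavage at about E7.25, seven days and six hours after the midpoint of mating, and expect the late, outflow tract and atrial cohort in the red fraction. Before dissociation, I would inspect each heart and exclude those with substantial left ventricular fluorescence. I am confident about which cohort will be red, and only moderately sure of the best hour.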